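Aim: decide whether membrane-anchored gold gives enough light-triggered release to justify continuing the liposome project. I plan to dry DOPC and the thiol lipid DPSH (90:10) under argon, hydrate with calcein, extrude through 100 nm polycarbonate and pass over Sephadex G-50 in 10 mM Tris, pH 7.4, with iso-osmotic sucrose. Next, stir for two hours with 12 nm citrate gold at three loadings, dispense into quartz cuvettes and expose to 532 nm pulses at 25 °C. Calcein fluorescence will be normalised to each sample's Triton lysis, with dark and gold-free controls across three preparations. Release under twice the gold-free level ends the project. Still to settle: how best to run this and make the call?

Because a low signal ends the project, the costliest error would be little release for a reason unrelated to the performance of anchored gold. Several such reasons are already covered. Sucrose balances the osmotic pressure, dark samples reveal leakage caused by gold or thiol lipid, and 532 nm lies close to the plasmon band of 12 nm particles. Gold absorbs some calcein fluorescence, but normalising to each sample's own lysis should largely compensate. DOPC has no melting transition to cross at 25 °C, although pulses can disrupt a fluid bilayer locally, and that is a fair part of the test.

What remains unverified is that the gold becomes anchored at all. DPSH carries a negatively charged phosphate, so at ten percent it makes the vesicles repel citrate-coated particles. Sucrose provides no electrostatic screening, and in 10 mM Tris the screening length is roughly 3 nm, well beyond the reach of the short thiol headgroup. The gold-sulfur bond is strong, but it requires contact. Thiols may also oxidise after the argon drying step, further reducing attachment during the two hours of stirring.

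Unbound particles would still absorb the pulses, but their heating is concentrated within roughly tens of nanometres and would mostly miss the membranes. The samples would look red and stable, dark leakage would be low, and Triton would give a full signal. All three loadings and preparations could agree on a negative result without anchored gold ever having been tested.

What would bring the two surfaces together? Inspecting the product could expose a failure, but there is already good reason to expect one, so the coupling itself should change. More gold, longer stirring or better protection of the thiols would leave the repulsion intact. Enough salt to screen it would risk aggregating the colloid, which depends on its charge to stay dispersed. Making the vesicles positive turns the repulsion into attraction, and the low ionic strength then favours attachment. That takes more cationic lipid than is needed simply to cancel the ten percent of DPSH.

Prepare all the vesicles, including the gold-free controls, from DOPC, cationic DOTAP and DPSH at about 65:25:10, aiming for a clearly positive zeta potential in the Tris and sucrose buffer. After the two hours with gold, examine an aliquot by cryo-electron microscopy, which avoids the false contacts created by drying. Most vesicles should carry particles without being bridged into clumps. DOTAP may hold some gold by charge alone, but that still puts the heat at the membrane. Apply the twofold stopping rule at the highest loading that passes this check, where low release would be reasonable grounds to stop.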